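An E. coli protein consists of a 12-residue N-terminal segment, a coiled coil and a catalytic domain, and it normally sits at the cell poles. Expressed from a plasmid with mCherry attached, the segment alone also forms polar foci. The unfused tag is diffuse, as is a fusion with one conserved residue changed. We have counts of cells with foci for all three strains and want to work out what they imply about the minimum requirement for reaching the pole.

Let S equal 1 when the segment is functional, and D equal 1 when the tag pairs. A segment needing no help gives foci = S. A weak binder that holds on only in pairs gives foci = S × D.

Both controls set S to 0, so both models predict diffuse signal. Because mCherry appears to self-associate weakly, the test fusion may have D = 1, where both predict foci. The models differ only at S = 1 and D = 0.

Create that condition with monomeric superfolder GFP, carrying lysine at 206. To attribute any loss to pairing, restore D in the same protein in two ways, with alanine at 206 and separately with N149Y. Hold the linker and tagged end fixed. Since [dimer] = [monomer]²/Kd, match intact protein concentrations too. Verify that free tags are diffuse and that the monomerically tagged full-length protein localizes.

Calculate cells with foci divided by fluorescent cells, using about 100 cells from each of three cultures. Monomeric localization supports the first model. Localization only with dimerizing tags supports "sufficient when dimerized." Here D is inferred, so check it by leucine zipper rescue.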